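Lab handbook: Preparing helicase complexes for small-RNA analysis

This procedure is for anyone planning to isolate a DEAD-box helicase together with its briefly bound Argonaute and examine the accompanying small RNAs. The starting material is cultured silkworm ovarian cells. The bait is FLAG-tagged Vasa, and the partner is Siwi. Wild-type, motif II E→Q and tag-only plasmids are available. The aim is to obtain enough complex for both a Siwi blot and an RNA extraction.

Use the E→Q construct. This substitution is a risk when borrowed for a complex in which it has never been validated. In DDX43, for example, it lowers Ago3 recovery when no ATP is added. Our pair is Vasa–Siwi, which the mutation is known to trap, so that concern does not apply.

1. Transfect matched cultures with the mutant, wild-type and tag-only plasmids. The mutant supplies the preparation, wild type provides a reference, and the tag alone reveals background.

2. Harvest all cultures together and rinse them in cold PBS. Matching the handling keeps the samples comparable.

3. Lyse on ice in the usual buffer for the validated Vasa trap, with fresh protease inhibitors and RNase-free reagents. Both protein and RNA must survive, and an established preparation needs no new buffer screen.

4. Clear the lysates by centrifugation at 4°C and save some of each supernatant. These inputs show whether the cultures contain similar amounts of bait and Siwi.

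5. Rotate equal amounts of lysate with anti-FLAG beads for one hour at 4°C. The cold limits degradation while the bait binds.

6. Wash three times in the same buffer. This removes unbound material without exposing the complex to new conditions.

7. Blot a small portion for FLAG and Siwi. Subtract the tag-only Siwi signal and divide by recovered Vasa, so that a difference in bait yield is not mistaken for a difference in retention. Describe the proteins as associated, since a claim of direct binding requires purified components.

8. Once Siwi is confirmed above background, extract RNA from the remaining mutant and tag-only beads. The control identifies RNAs that stick without Vasa. Take both extracts forward to small-RNA analysis.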